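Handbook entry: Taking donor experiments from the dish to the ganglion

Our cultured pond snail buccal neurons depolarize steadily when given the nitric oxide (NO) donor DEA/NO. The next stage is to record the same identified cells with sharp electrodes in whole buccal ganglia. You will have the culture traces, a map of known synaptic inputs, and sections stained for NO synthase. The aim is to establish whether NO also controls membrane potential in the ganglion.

1. Look for stained cells nearby, connected or otherwise. Their NO may already saturate the response, so donor alone could make a sensitive neuron look unresponsive. This is occlusion.

2. Incubate some ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. This step matters most, because it suppresses synthesis while leaving NO's targets working. Give others vehicle for equally long to control for incubation.

3. Apply the culture dose, which bypasses the enzyme. Subtract the starting potential from the potential between spikes at 30 seconds and 3 minutes, so that timing matches across cells.

4. Compare the groups directly. Recovery toward the culture response after inhibition supports occlusion.

5. Check that inhibition and an NO scavenger each make the baseline more negative. Evidence for occlusion is limited, so confirm it here.

6. If nothing recovers, examine incomplete inhibition, drug access, opposing synapses and changes from culturing. Avoid relying on cadmium or low calcium, which can disturb both NO synthesis and its target channels.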